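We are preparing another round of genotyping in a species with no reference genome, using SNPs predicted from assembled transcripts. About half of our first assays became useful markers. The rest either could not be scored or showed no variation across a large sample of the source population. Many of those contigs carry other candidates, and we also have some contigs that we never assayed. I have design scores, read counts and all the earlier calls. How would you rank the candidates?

Split the unproductive contigs into those whose assay failed and those whose assay worked but was monomorphic. Put the failed ones at the top, level with those never assayed, and the monomorphic ones at the bottom.

Failure seems mostly to concern the sequence directly under the oligos, so choosing a site elsewhere gives you a fresh chance. Absence of variation calls the underlying reads into question, and neighbouring predictions often depend on those reads too. Ranking by design score misses this, while discarding every unproductive contig wastes good candidates.

Next, set aside probable paralogues, indicated by heterozygosity above about 0.9. Within each tier, favour sites with more than two minor-allele reads, preferably from separate individuals, and make no exceptions for hand-picked genes. That filter is reasonable but unproven, and it selects for common alleles.

Plan on one marker per two assays in the top tier and one per three in the bottom. These are provisional figures. Check them in a pilot by multiplying each category's assay success by its polymorphic fraction among working assays.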